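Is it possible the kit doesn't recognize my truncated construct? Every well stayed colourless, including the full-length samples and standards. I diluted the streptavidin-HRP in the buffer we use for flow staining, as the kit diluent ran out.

The flow buffer is the likely culprit, because it often contains sodium azide, which inhibits HRP. With the standards and full-length samples blank too, this plate says nothing about your truncation.

Check the label or recipe, then rerun with fresh streptavidin-HRP in azide-free PBS with 1% BSA at the kit's stated dilution. Avoid milk, which contains biotin.

Before using more sample, dilute a little conjugate in each buffer and add about 5 µL of each to 100 µL TMB:

- If the flow buffer version is blank or much weaker, you have your answer.
- If neither turns blue, the conjugate or TMB has failed. Test the TMB with another HRP reagent to see which to replace.
- If both turn blue, azide is still possible, since the test dilutes it. Also check for an omitted detection antibody, or biotin from serum in the buffer.

If the plate is still wet and has had no stop solution, try washing it and adding fresh conjugate, then washing again and developing. Treat the result as qualitative.

Once the standards and full-length protein work, a blank truncated sample could mean a missing epitope. Confirm expression by Western or through a tag, and ask the supplier where both antibodies bind. Even with both epitopes present, the construct may respond differently from the kit standard, so check a known amount of it, purified, before comparing yields.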